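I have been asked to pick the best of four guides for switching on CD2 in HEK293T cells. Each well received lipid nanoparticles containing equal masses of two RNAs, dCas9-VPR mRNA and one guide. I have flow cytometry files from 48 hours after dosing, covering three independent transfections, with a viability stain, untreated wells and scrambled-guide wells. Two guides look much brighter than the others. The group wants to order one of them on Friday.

Data like these arise when a guide brings an activator to a promoter, transcription increases, and enough protein reaches the surface for a cell to cross the staining threshold. Before crediting the guide, I should ask what else in the particles could do that.

With the three-RNA SAM system, I would worry about the separate MS2-p65-HSF1 activator. In excess it can turn on a promoter without a targeting guide, and equal masses supply a great excess. Its mRNA would need its own titration against a scrambled guide before I ranked anything.

These particles, however, contain dCas9-VPR. Its activation domains are fused to dCas9, so there is no separate MS2-p65-HSF1 to dilute, and the SAM ratio does not apply. Equal masses are a reasonable condition for comparing these guides, and I can do the ordinary analysis.

1. I will gate on live single cells, set the CD2 threshold using the untreated wells, and apply that gate throughout each transfection.
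2. I will look over the scrambled wells, as I would any negative control, and confirm that viability is similar across conditions.
3. For each guide, I will subtract the scrambled percentage of positive cells from the targeting percentage within the same transfection.
4. I will average the three differences and plot the individual values, so that one unusually good day cannot decide the ranking.
5. I will choose the guide with the largest consistent increase. If the leading two are close, staining intensity and predicted off-target sites can settle the choice.

The files in hand are enough for this. Provided the routine checks pass, I will send the ranking and the order can go out on Friday.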